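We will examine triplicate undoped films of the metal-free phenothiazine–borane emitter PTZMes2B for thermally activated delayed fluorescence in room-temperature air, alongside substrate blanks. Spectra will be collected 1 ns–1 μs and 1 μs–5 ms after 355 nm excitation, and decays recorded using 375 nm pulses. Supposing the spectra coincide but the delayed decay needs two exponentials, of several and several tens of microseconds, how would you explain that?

In a twisted donor–acceptor emitter, the small singlet–triplet gap lets triplets return thermally to the emitting singlet. Delayed fluorescence therefore has the same spectrum as prompt fluorescence, with a lifetime that depends strongly on the gap. A uniform population with one singlet and one triplet gives a single delayed exponential. An amorphous film, however, freezes molecules into different twist angles and packing environments. At room temperature, a gap difference of roughly 60 meV changes the reverse crossing rate tenfold, yet need barely shift a broad charge-transfer band.

Measuring in air raises the possibility that oxygen shortens triplet lifetimes, especially near the surface. Diffusion through a dense film is much slower than in solution, and emission lasting tens of microseconds would show that a triplet population survives. Oxygen could affect the fitted values and weights, so report them as lifetimes in air, but it would not change which state emits. Phosphorescence would normally be red-shifted, which coincident spectra argue against.

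I would therefore assign both components to delayed fluorescence from the same charge-transfer singlet, most likely reflecting a spread of reverse intersystem crossing and triplet decay rates across the film. The faster component would represent molecules with smaller gaps or stronger spin–orbit coupling, and the slower one those that recycle triplets less readily. The two exponentials probably approximate a continuous distribution and need not indicate two distinct species.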